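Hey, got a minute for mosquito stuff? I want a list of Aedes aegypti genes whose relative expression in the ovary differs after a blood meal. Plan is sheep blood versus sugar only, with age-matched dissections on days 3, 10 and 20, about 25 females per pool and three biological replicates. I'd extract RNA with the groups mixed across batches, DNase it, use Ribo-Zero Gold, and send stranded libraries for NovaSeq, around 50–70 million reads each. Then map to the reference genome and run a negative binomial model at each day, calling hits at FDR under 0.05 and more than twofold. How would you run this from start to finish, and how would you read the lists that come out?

Run it as planned, and it should give you sound lists of ovarian genes whose relative expression differs after feeding.

Split each of three independent cohorts between diets, keep only engorged females in the blood group, and standardise mating and access to egg-laying sites. Dissect at the same time of day, note ovary stage and freeze promptly. After extraction and DNase, check RNA traces, remembering that insect 28S normally splits. Keep groups mixed through library preparation and sequencing. Trim, align with STAR, count with the correct strand setting, and inspect rRNA fractions and a PCA. Then run DESeq2 at each day with cohort and diet in the model, and apply your cutoffs.

Could the processing itself create hits? It would have to distort a gene differently between diets, consistently and by around twofold. Length, GC and mapping biases largely cancel because you compare each gene with itself under one protocol. Ribo-Zero Gold may leave some mosquito rRNA, but you can exclude those reads before normalising, and even losing half leaves 25–35 million per library.

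Read each hit as higher or lower relative abundance in whole ovaries than in sugar-fed females of that age. Expect the biggest contrast on day 3, when mature eggs are being compared with resting follicles. Later lists show differences after laying, or during egg retention if females couldn't lay. Rank by shrunken fold change, and use a diet-by-day interaction to test whether responses change over time.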